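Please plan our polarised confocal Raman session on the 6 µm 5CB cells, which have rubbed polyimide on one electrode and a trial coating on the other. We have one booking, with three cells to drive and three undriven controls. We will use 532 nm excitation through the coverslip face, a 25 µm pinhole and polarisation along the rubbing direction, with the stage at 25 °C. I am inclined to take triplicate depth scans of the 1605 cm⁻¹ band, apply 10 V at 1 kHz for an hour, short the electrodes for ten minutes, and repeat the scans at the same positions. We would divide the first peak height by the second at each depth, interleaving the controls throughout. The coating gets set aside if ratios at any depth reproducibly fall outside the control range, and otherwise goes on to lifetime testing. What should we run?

A 6 µm layer of 5CB should relax in about a tenth of a second, so ten minutes shorted leaves only lasting changes, which is what I want. Drive at 1 kHz should cause little heating or ionic build-up. My depth resolution will probably be a few micrometres, but altered anchoring distorts the director across the whole gap, so I need not resolve the surface. Polarising along the rubbing direction makes me insensitive to small rotations, with five degrees costing only about 1.5% of the signal. I can accept that, since subtle failures still face lifetime testing.

Wrongly discarding a good coating worries me more. With the focal depth so close to the cell thickness, much of each profile is sloping edge. Half a micrometre of drift over seventy minutes is plausible and could change those heights by tens of percent. Triplicates would share that offset, and handling the leads could shift driven cells more than controls. Three controls also define a weak range: an unchanged cell falls outside it half the time at any given depth. Even requiring all three driven cells to fall on the same side leaves a 10% chance per depth.

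Laser heating could also matter. The stage is only ten degrees below the clearing point, and an electrode absorbing 1% of a tightly focused milliwatt could warm the spot by several degrees. That figure is uncertain, but close enough to risk disturbing the alignment I am measuring.

I will keep the drive, shorting and interleaved triplicates, first halving the laser power on a spare spot of a control until the profile per milliwatt stops changing. I will also replace the any-depth rule with one ratio per cell, averaged over the central 3 µm after aligning profiles on the midpoint between their edges. The coating gets set aside only if all three driven cells shift the same way by more than three control standard deviations, and otherwise goes to lifetime testing.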